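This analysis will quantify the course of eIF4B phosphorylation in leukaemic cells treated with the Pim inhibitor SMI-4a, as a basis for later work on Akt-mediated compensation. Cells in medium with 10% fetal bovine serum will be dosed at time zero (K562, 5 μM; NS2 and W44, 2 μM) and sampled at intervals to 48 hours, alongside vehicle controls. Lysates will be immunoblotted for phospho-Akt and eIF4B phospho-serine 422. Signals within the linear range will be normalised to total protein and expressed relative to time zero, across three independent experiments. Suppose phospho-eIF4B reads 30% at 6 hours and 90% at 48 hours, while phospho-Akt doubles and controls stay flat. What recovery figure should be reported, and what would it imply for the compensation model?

Let's put the numbers up: 100, then 30, then 90. We lost 70 points and regained 60.

Normalising a phospho-band to total protein works best in healthy, steadily growing cultures, where the cells sampled and the target's abundance stay comparable. Do treated leukaemic cells qualify? Pim inhibition can slow growth or kill sensitive cells, and eIF4B abundance might shift. But abundance alone would have to triple to explain this rebound, which is unlikely, and selection would require substantial, conspicuous death. Flat vehicle controls also argue against crowding or serum depletion driving it. Total eIF4B and viability counts would document this.

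A single-dose time course also assumes that the inhibitor keeps working. Serum binding happens quickly and is already reflected in our six-hour value, so it cannot explain a late recovery. Degradation could, but we would need to lose most of the effective drug, and nothing here points to that. Simple loss of inhibition also wouldn't readily explain phospho-Akt standing at twice baseline, whereas compensation predicts it, since Akt signalling through mTOR and S6 kinase reaches serine 422.

We should therefore report that phospho-eIF4B returns to 90% of baseline at 48 hours, recovering about 86% of the six-hour loss (60/70), per unit total protein. Together with doubled phospho-Akt, that supports the compensation model as our working explanation, without yet showing that Akt causes the recovery. In the follow-up, Akt inhibition should prevent the rebound, while replenishing SMI-4a should leave it largely intact.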